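Normal platelet shape can hide a loosened cytoskeleton

Spread platelets are commonly judged by confocal area, shape, actin alignment and adhesion length. Concluding from these that the cytoskeleton is intact is unsafe. In human platelets on fibrinogen, mild myosin inhibition with 3 μM blebbistatin lowers F-actin intensity per bundle width, dims myosin IIA clusters and makes vinculin nanoclusters larger, with fewer localizations each. Adhesion length barely changes, and confocal morphology reveals inhibition only above about 16 μM.

Measure packing by super-resolution, which detects group differences that morphology misses. Spread washed platelets on fibrinogen-coated coverslips for 60 minutes at 37 °C in Tyrode's HEPES with 1.8 mM CaCl2, including vehicle and 3 μM blebbistatin controls. Wash, fix in 3% paraformaldehyde for 15 minutes and permeabilize.

For τSTED, stain actin with Star635P-phalloidin and myosin IIA with Alexa Fluor 594, and image with 20 nm pixels. Draw profiles perpendicular to bundles and divide cumulative actin intensity by width. Threshold myosin clusters and take their median intensity. For STORM, label vinculin with Alexa Fluor 647, postfix in 2% paraformaldehyde for 10 minutes and image in photoswitching buffer. Run DBSCAN within adhesions, starting with a 17 nm radius and a 15-point minimum, and report cluster area and localization density.

To assess contractility itself, measure force on micropost arrays. Expect platelets to lose about half their force at just 1 μM blebbistatin, with spread area unchanged.

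Myosin II pulls and crosslinks actin, and vinculin responds to tension. A likely explanation is that partial inhibition weakens pulling and crosslinking while leaving enough activity for normal shape. Lower signals could also partly reflect less protein recruitment, but the readouts flag the change either way. They also depend on labelling, so stain all conditions together.

For a different setup, check that actin intensity per width is lower with 3 μM blebbistatin than with vehicle from the same donors. If it is not, do not take normal packing in your samples as evidence of an intact cytoskeleton.

These packing changes are established for healthy human platelets acutely treated with blebbistatin on fibrinogen-coated glass. In MYH9-related disease, with other inhibitors, on soft substrates or in thrombi, treat packing as an open question that normal shape does not settle. The readouts are neither calibrated against force nor tested for classifying individual samples, so use them to compare groups.

By default, measure vinculin clustering, actin intensity per bundle width and myosin cluster intensity before calling a platelet cytoskeleton intact.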